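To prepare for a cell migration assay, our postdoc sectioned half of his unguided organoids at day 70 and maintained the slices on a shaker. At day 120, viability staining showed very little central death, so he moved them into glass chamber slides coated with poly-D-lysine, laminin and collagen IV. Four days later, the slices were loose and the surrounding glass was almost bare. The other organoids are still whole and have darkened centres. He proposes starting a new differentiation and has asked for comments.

He should try the whole organoids before starting again. Early sectioning kept the interiors alive, but it also meant fifty days in suspension, and even a few days can cost slices their ability to attach to glass. A good viability stain says little about adhesion. The dark centres are the smaller difficulty, because dead tissue generally falls away at cutting or soon afterwards, and the surviving ring can anchor and produce outgrowth.

The essential change is to put slices on the glass 1–3 hours after they are cut. Call that day zero, and set it about five days before the assay.

On day minus two, he should pick the smaller organoids and begin any viral labelling while they are intact. On day minus one, he should start an overnight treatment of the chambers with 0.1 mg/mL poly-D-lysine.

On day zero, he rinses and dries the glass, covers it for one hour at 37°C with a 1:1 mixture of 50 µg/mL laminin and 100 µg/mL collagen IV, and washes with saline. He sets the organoids in 3% low-melt agarose and takes 200–250 µm sections in ice-cold buffered saline. Following their short recovery in the incubator, he uses a wide-bore tip to place those with healthy edges, hollow or otherwise, and eases medium in around them.

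On day two, he replaces the medium and confirms that they remain in place. By about day four, cells and processes should be emerging. He will need immunostaining to identify them, as astrocytes grow out too.

His existing slices remain useful for suspension work. Recutting them just before plating might restore an adhesive face, but this is untested and should only be tried with whole organoids in reserve. The same-day rule itself has only modest observational support, which he can check by plating some of the new slices several days after the rest.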